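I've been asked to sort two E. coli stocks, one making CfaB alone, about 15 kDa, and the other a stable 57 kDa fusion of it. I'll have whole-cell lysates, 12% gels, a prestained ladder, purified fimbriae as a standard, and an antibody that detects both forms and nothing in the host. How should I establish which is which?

Cross-reacting bands would be the obvious nuisance, but this antibody ignores host proteins. I do notice that I'd be judging crude samples against a clean one, and the rest of a mixture can change how far its components move. Lysate can lift CfaB somewhat above the purified subunit, which misleads anyone whose decision requires exact alignment.

Mine doesn't. Slowed CfaB still runs near its expected mass, and the alternative is almost four times as heavy. The shift may well appear, but it can't swap the assignments.

I'll run one ordinary blot with the ladder, pure standard and both lysates. The stock with a band near the standard gets labelled CfaB, and the one near 57 kDa gets labelled fusion.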